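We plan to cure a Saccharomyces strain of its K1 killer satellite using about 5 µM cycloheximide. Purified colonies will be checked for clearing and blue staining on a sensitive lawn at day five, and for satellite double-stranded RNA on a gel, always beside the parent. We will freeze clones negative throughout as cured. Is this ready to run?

You are accepting several negatives as confirmation, which is risky if one fault could produce them all. Reconstructions of ancestral proteins, for example, can agree on a misdated mutation because they use the same sparse sequences.

On killer plates, clearing, staining and colony counts all require harm. Together they can miss a late white halo of living, elongated cells, making a responsive lawn seem indifferent. That mistake needs every test to depend on the lawn's injury. Your gel examines the producer's RNA directly, however the lawn behaves.

Go ahead as written. Read the plates on day five, confirm that the parent kills and shows its satellite band, and freeze the clones that have lost both. They need no extended incubation or cell-shape counts.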